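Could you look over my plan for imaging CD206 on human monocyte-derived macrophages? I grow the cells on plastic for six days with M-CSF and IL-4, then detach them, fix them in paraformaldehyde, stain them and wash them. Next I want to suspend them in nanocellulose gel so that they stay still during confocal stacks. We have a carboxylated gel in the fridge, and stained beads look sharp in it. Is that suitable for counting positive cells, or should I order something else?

Use the gel you have. Fibril chemistry matters when living monocytes spend days in the gel and you rely on it to induce CD206 without cytokines. In that setting, carboxylate can give about half the positive fraction that phosphate does. Your cells are differentiated and fixed before they touch the gel, so it cannot change their expression. Fold the washed cells in gently, avoid bubbles and collect your stacks with constant settings. Set the positive threshold with a negative staining control mounted in the same gel, and count as usual.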